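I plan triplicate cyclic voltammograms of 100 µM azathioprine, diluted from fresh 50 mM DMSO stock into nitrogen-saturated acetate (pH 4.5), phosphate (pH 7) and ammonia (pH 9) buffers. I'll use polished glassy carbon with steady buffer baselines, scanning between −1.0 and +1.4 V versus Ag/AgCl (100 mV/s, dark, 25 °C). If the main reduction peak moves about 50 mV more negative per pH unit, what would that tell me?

Diluting a 50 mM stock to 100 µM leaves 0.2% DMSO, or about 28 mM. That is a large molar excess over the drug, so a solvent contribution deserves consideration. However, DMSO is very difficult to reduce on glassy carbon in water and should give no peak before −1.0 V. Any oxidation would lie near the positive limit. At this fraction, its effects on pH, viscosity and junction potential are tiny and similar in each buffer, whereas the proposed shift totals about 225 mV. It cannot plausibly explain the trend.

Buffer identity changes along with pH, and different proton donors or ionic strengths can move a kinetically controlled peak. Azathioprine's purine ring also deprotonates around pH 8. These effects might contribute a few tens of millivolts, as a rough estimate, enough to bend the line or alter its slope but not to generate the whole shift. Alkaline cleavage of the drug should be minor in freshly prepared solutions at pH 9 and 25 °C.

The most readily reduced part of azathioprine is the nitro group on its imidazole ring. In water, such groups normally undergo irreversible reduction, so the peak position depends on electron transfer kinetics as well as protonation. A slope near the Nernstian 59 mV per pH unit therefore does not give an exact proton or electron count.

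The shift would show that the reduction is proton-coupled, becoming harder as protons become scarcer, with protonation occurring before or during the rate-determining step. It is consistent with roughly equal numbers of protons and electrons, and the likeliest assignment is the usual four-electron, four-proton conversion of the nitro group to a hydroxylamine. That assignment rests on known nitro chemistry, while 50 mV per unit is an average slope over pH 4.5–9.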